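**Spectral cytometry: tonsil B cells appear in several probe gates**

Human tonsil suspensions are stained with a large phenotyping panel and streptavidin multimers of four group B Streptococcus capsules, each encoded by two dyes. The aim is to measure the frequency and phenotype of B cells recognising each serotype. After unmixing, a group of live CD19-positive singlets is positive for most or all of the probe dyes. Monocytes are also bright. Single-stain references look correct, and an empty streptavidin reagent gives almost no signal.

The usual first response is to redo the unmixing and tighten the dump gate. With sound references, this is unlikely to help, because the probes are probably really on the cells. These capsules have terminal α2,3-linked sialic acid, which binds Siglecs on monocytes and apparently on some B cells. The dump removes only the monocytes. The B cells bind the polysaccharide in either colour and ignore empty streptavidin, whichever instrument reads them. Keeping them can inflate counts, while gating them all away may lose specific cells.

**Remedy**

The decisive change is to block Siglec-9 before the cells meet any probe.

1. Prepare each colour separately, adding streptavidin in portions to a 4:1 polysaccharide-to-streptavidin molar ratio. Quench with 28 µM biotin and clear aggregates at 2,500 × g for five minutes.
2. Give fresh aliquots of cells viability dye and Fc block in PBS for 20 minutes on ice. Wash with PBS, 0.5% BSA and 2 mM EDTA.
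3. Apply the phenotyping panel for 20 minutes on ice, and wash.
4. **Add unlabelled anti-Siglec-9, such as R&D Systems MAB1139, at 10 µg/mL.** Conditions have not been optimised, but 15–20 minutes on ice with no wash is a sensible trial.
5. Hold back a no-multimer tube. Stain the others for 30 minutes on ice, titrating around 2.5 µg/mL, and wash.
6. **Accept only cells positive for exactly their serotype's two dyes.** Report broader binders as their own category.

**Verification**

The block rests on little evidence, so include an unblocked portion of the same tonsil. Blocking should thin the multi-dye group and preserve single-serotype populations. Residual cross-reactivity may be genuine.

Compete with unmodified capsule, starting at 100 µg/mL for 30 minutes. Only the matching population should drop. Include a mismatched capsule, since free polysaccharide can also compete for Siglecs. Check probe identity on antiserum-coated beads, and use an unassigned dye pair to estimate the detection limit.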